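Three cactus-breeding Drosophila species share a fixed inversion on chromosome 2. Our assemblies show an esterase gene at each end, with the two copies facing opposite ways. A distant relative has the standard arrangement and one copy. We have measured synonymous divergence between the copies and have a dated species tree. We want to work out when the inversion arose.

Two copies, each accumulating neutral substitutions at rate r, reach corrected divergence K = 2rT. Thus T = K/(2r) dates their duplication.

Suppose inversion follows after a wait W, making its age T − W. Staggered breaks duplicate and invert together, so W = 0. But inversions also break between existing tandem copies, flipping one, too often to dismiss. Then W can be millions of years. Both histories allow a single-copy outgroup.

Therefore, date the inversion between the three carriers' common ancestor and their split from the nearest noncarriers. Barring gene conversion, T is an approximate maximum. Assume W = 0 only with structural support, such as shared intergenic sequence and truncated genes.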